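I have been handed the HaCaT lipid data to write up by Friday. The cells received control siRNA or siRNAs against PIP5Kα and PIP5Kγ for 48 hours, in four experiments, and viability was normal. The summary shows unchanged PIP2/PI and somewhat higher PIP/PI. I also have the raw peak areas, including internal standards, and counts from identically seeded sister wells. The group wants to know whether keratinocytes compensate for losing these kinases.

Both observations share a denominator, so one change could explain them. The fold change in PIP2/PI equals the fold change in PIP2 per cell divided by that in PI per cell. If each fell to 0.8, I would see 1.0, and constant PIP would read 1.25. Close replicates would not reveal this, and the standards only correct recovery. The double knockdown can lower PI in living cells. The evidence for that is narrow, so I need to look in ours.

I will begin by dividing PI by its own standard and comparing knockdown with control within each experiment. The sister-well counts will help separate fewer cells from less PI per cell. I will keep the more precise ratios only if the confidence interval rules out a PI shift that would change my answer.

If PI has moved, or I cannot tell, I will express every lipid against its standard and cell number. Then I must ask what those values can resolve. For 80% power I need about 16 × (CV/d)² replicates per group, where CV is the coefficient of variation in controls and d is the fractional change. Were the CV 0.25, detecting a 20% loss would take 25 replicates, and I have four. Protein or another phospholipid may do no better. In that event, Friday's report will say that the change in PIP2 is undetermined.

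My next experiment would then be a pan-PIP5K inhibitor series lasting about 30 minutes, with PI checked afresh. I would titrate in HaCaT cells, since they may need micromolar doses, a thousand or more times what purified enzyme needs. I would distrust points near the solubility limit and confirm with a second compound, remembering that relatives can share off-target effects.

Compensation goes into the report only if PIP2 abundance demonstrably holds. At that point I would blot for whichever isoforms remain.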